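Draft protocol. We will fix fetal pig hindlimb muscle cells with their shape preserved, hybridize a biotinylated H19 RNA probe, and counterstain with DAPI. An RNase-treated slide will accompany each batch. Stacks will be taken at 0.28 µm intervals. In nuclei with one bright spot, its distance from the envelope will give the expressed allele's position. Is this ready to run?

Comments. The last measurement assumes that a molecule is still where it was made. Anything that remains detectable after relocating can put its maker at a false address. Natural killer cells, for instance, acquire the marker CD3 from T cells they touch, and are then mistaken for T cells.

Our marker is the transcript, and the RNase slide establishes only that it is RNA. We could report a convincing allele position that belongs to neither allele, without knowing whether it is too central or too peripheral.

A single compact spot need not mark its gene. On the limited evidence available, about three quarters of single H19 spots in this tissue lie away from both loci, probably because the RNA migrates. The draft supports claims about RNA position only. Revise it as follows.

1. Develop the RNA signal with tyramide so that it survives denaturation.
2. Permeabilize again, denature, and hybridize an H19 DNA probe in another colour.
3. In nuclei showing both alleles, measure each spot's three-dimensional distance to the nearer one.
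4. If many exceed about 1 µm, abandon H19 RNA as the tag. Otherwise, take positions from the adjoining DNA signal.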